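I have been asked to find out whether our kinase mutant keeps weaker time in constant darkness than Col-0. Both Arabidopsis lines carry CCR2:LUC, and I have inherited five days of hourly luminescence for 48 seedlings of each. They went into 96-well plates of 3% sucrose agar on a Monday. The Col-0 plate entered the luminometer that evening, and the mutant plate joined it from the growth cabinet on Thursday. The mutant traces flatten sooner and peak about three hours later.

Seedlings that sit through light/dark cycles in the wells can run down faster once in darkness, and they peak about an hour later per cycle over the first three. My mutant had three such cycles and Col-0 had none. The wait alone could explain this phenotype, and no refitting will separate it from genotype.

So I need a new run. I will entrain both lines on their growth plates, move them at six days old late in the light period, and begin recording at that dusk. If they need different start dates, I will shift sowing and transfer too.

I will fit one shared window of at least three cycles by FFT nonlinear least squares and take phase from the second peak. Dropping unfittable seedlings would hide the very weakness I am looking for, so I will report their percentage and calculate mean relative amplitude error (RAE) as (sum of fitted RAEs + number of failures) / total seedlings. Higher means weaker.

The evidence for this waiting effect is narrow. An age-matched Col-0 plate held for three cycles will show me its size here.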